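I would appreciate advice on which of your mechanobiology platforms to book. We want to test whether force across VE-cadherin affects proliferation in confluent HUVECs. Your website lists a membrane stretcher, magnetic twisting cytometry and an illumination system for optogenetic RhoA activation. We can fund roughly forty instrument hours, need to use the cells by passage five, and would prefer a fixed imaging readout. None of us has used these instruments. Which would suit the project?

I would book the membrane stretcher. It is the easiest to learn and loads a whole monolayer, giving plenty of cells for fixed EdU imaging. It also loads integrins, so you will need a VE-cadherin control.

1. Spend about four hours on training and an attachment test with fibronectin-coated membranes. Freeze passage two stocks so every run uses passage four.
2. Use about eight hours for a pilot on monolayers confluent for 48 hours, comparing 5% and 10% stretch. Junctional vinculin and nuclear YAP are useful early readouts.
3. Use the remainder for a 24-hour run at the better strain, adding 10 µM EdU for the last two hours. Compare static and stretched cells with control or VE-cadherin siRNA, ideally using three donor lots in parallel.

Integrin loading can activate growth-promoting focal adhesion kinase (FAK) and mask a junctional effect. This may not hold in HUVECs, so stain for phospho-FAK in the pilot. If stretch raises it, run all four groups with and without a FAK inhibitor such as PF-573228, titrated to preserve attachment and cycling, from two hours before stretch until fixation.

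Before booking, confirm the chamber capacity and whether unattended hours are charged, as that determines whether independent repeats fit.

Knockdown shows a requirement for VE-cadherin, but also weakens contact inhibition, so compare each group with its own static control. Rescue with wild-type versus coupling-defective VE-cadherin would strengthen the case for force.

Magnetic twisting with VE-cadherin-Fc beads is the better follow-up for loading the receptor directly, although it suits signalling over minutes better than proliferation. Optogenetic RhoA is preferable for local control of contractility, but requires transduction and can also load matrix adhesions.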